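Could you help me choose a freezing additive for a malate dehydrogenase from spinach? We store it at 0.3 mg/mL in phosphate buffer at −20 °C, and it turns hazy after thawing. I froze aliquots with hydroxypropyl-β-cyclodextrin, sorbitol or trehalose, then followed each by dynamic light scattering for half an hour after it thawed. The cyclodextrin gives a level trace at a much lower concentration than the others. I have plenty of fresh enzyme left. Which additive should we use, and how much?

First find out how much enzyme is still dissolved. Freezing does its damage before you start recording, so a level trace may only mean that existing aggregates have stopped growing. Preventing precipitation can take tens of times more additive, and sorbitol could yet come out best.

1. Freeze each additive in a series from well below 1 mM to tens or hundreds of millimolar, far beyond where the trace levels off. Keep matched enzyme unfrozen.
2. Thaw, centrifuge identically and read the protein absorbance of each supernatant, A. Use an ultracentrifuge if possible, since a benchtop spin may remove less.
3. Calculate the precipitated fraction as 1 − A/A₀, where A₀ is the never-frozen reading. Choose the additive and dose that bring it to zero.
4. Revisit your earliest hydrodynamic radii. A stationary population near a micron means aggregates had already formed. Avoid number-weighted plots, which can hide them.
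5. Check the soluble enzyme by sedimentation velocity or circular dichroism, and assay its activity separately.

Low cyclodextrin doses do help some proteins, so let the supernatants decide whether yours is one.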